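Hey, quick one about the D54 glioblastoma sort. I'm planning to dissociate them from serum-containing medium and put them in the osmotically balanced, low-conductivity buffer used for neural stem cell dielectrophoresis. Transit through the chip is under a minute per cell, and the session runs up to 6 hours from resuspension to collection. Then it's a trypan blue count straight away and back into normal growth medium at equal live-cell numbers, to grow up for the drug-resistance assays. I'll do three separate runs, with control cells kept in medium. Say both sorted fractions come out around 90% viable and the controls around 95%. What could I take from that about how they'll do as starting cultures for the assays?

The minute in the chip worries me much less than the wait around it. Field exposure is brief, but your cells could spend six hours detached, without serum, in what is essentially sugar solution. Osmotic balance prevents immediate swelling, but it doesn't stop potassium and chloride leaking out or replace calcium, amino acids and attachment signals. Tolerance in neural stem cells doesn't establish tolerance in a serum-grown adherent line.

Trypan blue only tells you whether the membrane is intact at that moment. Cells that are committed to apoptosis or can no longer reattach may exclude it and then disappear over the next day or two. A few minutes in buffer would hardly matter, but six hours is long enough to make substantial delayed loss likely. Equal live counts would then give unequal starting cultures, and differences in density, growth or surviving subpopulations could masquerade as drug resistance. Your medium controls miss this exposure entirely.

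So 90% versus 95% tells you there was little immediate lysis. I'd still expect the sorted cells, especially those collected late, to attach and regrow worse than that suggests, though the extent needs a test. Hold unsorted cells in buffer for 0, 1, 2, 4 and 6 hours, plate equal live numbers, and measure attachment the next day and growth at two to three days. Keep buffer time within the window that preserves growth, using fresh batches and collecting straight into medium. Then include a buffer-matched unsorted control, and seed the drug assays from recounted, recovered cultures.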